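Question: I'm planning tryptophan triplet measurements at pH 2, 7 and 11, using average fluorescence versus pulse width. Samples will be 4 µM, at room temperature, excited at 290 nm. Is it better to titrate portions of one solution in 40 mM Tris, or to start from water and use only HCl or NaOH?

Best answer: The variable you're scanning also controls which forms of the emitter are present. Wherever light can shuffle those forms about as slowly as your target state relaxes, that shuffling contaminates the fit, and can create a false trend.

Your worst point is pH 2. Unbuffered tryptophan there gains fluorescence over 0.5–10 µs, probably through light-driven proton loss. This covers the triplet decay, so acid would seem to suppress the triplet more than it really does.

Use 40 mM Tris throughout, titrating before making up to volume. It hardly buffers at pH 2, yet makes the rise negligible, apparently by speeding proton exchange. HEPES at 40 mM has better support at high irradiance. With either, run 0–40 mM at pH 2 and your maximum power, and confirm that the rise disappears and the shape stabilises.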